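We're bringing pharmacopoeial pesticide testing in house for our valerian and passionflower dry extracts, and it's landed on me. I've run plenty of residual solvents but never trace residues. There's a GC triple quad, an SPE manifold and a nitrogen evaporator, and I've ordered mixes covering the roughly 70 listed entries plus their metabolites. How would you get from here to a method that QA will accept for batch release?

I'd adapt citrate-buffered QuEChERS (EN 15662) and validate it for each extract. First agree a protocol with QA covering analytes, summed residues, extract limits and acceptance criteria, using Ph. Eur. 2.8.13 or USP 561 and the SANTE validation guidance. Your instrument won't cover everything in one run: dithiocarbamates and, where required, bromide need separate methods, and polar compounds such as acephate and omethoate suit LC-MS/MS better. I'd contract those out.

Start with 1 to 2 g of extract, 10 mL of water, 10 mL of acetonitrile and an internal standard such as triphenyl phosphate. Shake, add the salts, shake again and centrifuge. Clean up with 150 mg of magnesium sulfate and 25 to 50 mg each of PSA and C18 per mL, then acidify lightly with formic acid. If valerian is still too dirty, use carbon/PSA cartridges with 3:1 acetonitrile and toluene, and never evaporate to dryness.

Inject 1 µL splitless through a deactivated liner onto a 30 m 5% phenyl column, with two transitions per compound. The big change from residual solvents is that matrix alters response, so calibrate at five levels in blank extract of each product. Analyte protectants help peak shape, but don't assume they make solvent standards valid. Even with gulonolactone in every vial, paraoxon-methyl and fenchlorphos oxon can read low enough against a solvent curve to pass a failing lot. Without a clean blank, use standard addition.

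Before validating, spike each product before extraction and after cleanup to separate losses from response problems, judging every metabolite individually. If you plan to use a protectant, do this with and without it, since in matrix it may suppress those two oxons while helping other analytes. Then run five replicates at the quantification limit and the specification limit, repeating on another day. Aim for 70 to 110% recovery and RSDs within 20%, subject to your chapter's criteria, and document selectivity, linearity, ion ratios, solution stability and uncertainty. Quantification limits for summed components must add up to less than their shared limit.

Allow three to six months, and split a few lots, including a spiked one, with your contract laboratory before switching. Each release run should then include a blank, a recovery spike and bracketing standards.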